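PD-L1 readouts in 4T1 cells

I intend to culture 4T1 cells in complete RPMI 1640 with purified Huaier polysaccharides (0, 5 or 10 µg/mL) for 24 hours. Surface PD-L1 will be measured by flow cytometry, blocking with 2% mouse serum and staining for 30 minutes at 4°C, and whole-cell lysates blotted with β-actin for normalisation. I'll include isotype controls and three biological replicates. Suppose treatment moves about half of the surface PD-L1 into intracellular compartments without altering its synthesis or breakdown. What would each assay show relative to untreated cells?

Let's draw two pools of PD-L1, one on the surface and one inside. Antibody applied to live, unpermeabilised cells at 4°C sees only the surface pool, and the cold limits further trafficking. A whole-cell lysate contains both. If we start with, say, 80 units outside and 20 inside, treatment leaves 40 outside and 60 inside, still totalling 100.

Now, does anything else differ between treated and untreated cells? Since 4T1 cells are adherent, we have to detach them, and proteases can remove surface PD-L1. An equal fractional loss would cancel in the flow ratio, but it would not cancel on a blot of those same cells, because internalised protein is protected. Only substantial cleavage would matter, and we avoid it by detaching with EDTA for flow and lysing parallel wells directly in a buffer that solubilises membranes.

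Background fluorescence doesn't cancel in a ratio either. If background is 100 and untreated cells read 500, halving the specific signal gives 300, which looks like only a 40% fall. Our isotype controls handle this if we run them at each dose, which also covers any autofluorescence caused by treatment. Nothing here suggests that these low polysaccharide concentrations would mask the epitope or materially change β-actin.

So we expect flow cytometry to show about half the untreated background-subtracted PD-L1 fluorescence at any dose producing that redistribution. The percentage of positive cells need not halve, so intensity is the measure to use. The blot should show an essentially unchanged PD-L1 to β-actin ratio. Together, these results would be consistent with relocation without loss of protein.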